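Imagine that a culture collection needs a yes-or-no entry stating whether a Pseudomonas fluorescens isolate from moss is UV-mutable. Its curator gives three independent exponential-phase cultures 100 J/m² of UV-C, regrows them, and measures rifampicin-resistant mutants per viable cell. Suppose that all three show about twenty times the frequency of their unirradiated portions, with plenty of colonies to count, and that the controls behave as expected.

Question 1. When does a result at this dose need following up before it can be interpreted?

It needs following up when the response is weak or absent. In growing P. fluorescens and P. putida, 100 J/m² can obscure mutagenesis that is easy to see at 5 J/m², even with a working positive control. Such isolates must be retested at the lower dose.

Question 2. Does that concern affect the moss isolate?

No, it does not. The danger is a missed response, and this one is large, countable and present in every culture. A lower dose might yield a bigger increase, but the collection asks only whether induction occurs. No outcome at 5 J/m² would undo the rise already in hand.

Question 3. What should the curator enter?

The entry should give the dose and the marker, and need not name a polymerase, which this assay does not identify. The curator should accept the result without a retest and list the isolate as UV-mutable.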